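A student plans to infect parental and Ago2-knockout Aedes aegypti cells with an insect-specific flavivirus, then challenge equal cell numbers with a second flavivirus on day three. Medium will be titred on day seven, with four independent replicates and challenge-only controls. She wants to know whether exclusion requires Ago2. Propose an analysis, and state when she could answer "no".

Model answer: The design applies a week-long exposure to two systems that may tolerate it very differently. Wherever exposure outlasts tolerance, the measurement starts to describe damage as well as normal function. In mouse cortex, for instance, excessive silencing of inhibitory neurons can disrupt activity for good, so a later null result may conceal their real role.

Here the exposure is the first virus, and the fragile system is the line without RNA interference. Dying cells make little challenger, so its exclusion would be overestimated. A test of the interaction between genotype and pre-infection could then miss a true requirement for Ago2.

Acute infection with these normally harmless viruses can severely damage such cells by day seven, probably producing much of their apparent exclusion. Counting cells at challenge comes too early, and challenge-only controls lack the damaging infection. The analysis therefore needs first-virus-only cultures, followed to harvest by microscopy and MTT. For each line, she should report 100 × infected / mock signal beside log10(challenge-only titre / pre-infected titre). She can answer "no" only if the knockout retains exclusion and both lines stay comparably healthy. If its viability is poorer or unmeasured, she must report Ago2's role as unresolved.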